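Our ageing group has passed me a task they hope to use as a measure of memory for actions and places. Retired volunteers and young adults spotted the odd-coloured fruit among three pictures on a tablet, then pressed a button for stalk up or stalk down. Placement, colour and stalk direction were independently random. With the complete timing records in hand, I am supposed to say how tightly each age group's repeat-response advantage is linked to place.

What would a score built from adjacent trials tell me? It could show a perfect link to place in someone whose earlier responses were helping all over the tablet. Transfer can be missing at lag one and present further back, so the measure has to cover both.

I'll start before any trimming. For each lag k up to eight, I need R_k (+0.5 for the same button, −0.5 for the other), C_k (likewise for colour), P_k (whether the present target's place held a target, a distractor or nothing) and d_k (how far apart the targets were). Within each age group, I'll fit reaction time to all the R_k, P_k, R_k × P_k and C_k terms in a single mixed model with person-specific effects. From that I can draw switch-minus-repeat curves across lags, with confidence bands, for each kind of place.

Before looking, I'm committing to lags two to six as the older window and agreeing a smallest meaningful benefit with the team. I'll test the other-place benefit at lag one, its average in that window, and the change between them. Unless both estimates exclude a meaningful benefit, I can't describe a group as strictly place-bound.

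"How tightly" also calls for a middle option. In place of the response terms I'll use H = Σ R_k × λ^(k−1) × g(d_k), with memory retention λ between zero and one. Setting g to one throughout gives full spread, setting it to zero except at the same place gives none, and exp(−d/σ) gives a gradient. Each person gets maximum-likelihood parameters and three AIC values to compare.

Before anyone treats σ as a score, I'll check predictions on unused blocks and lay the predicted curves over the real ones. A fixed gradient can win while missing spread that arrives late. Such spread rests on scant evidence and its cause is unknown, so I'll estimate it afresh in both groups.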